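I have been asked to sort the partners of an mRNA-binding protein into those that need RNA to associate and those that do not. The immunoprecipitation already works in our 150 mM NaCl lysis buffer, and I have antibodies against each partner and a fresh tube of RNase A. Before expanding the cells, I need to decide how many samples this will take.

Two tubes would settle only the partners that come off. Any that stayed might be hanging on RNA buried inside a compact particle, which even 100 µg/mL RNase A can miss in our buffer. I will therefore plan for six, digesting at 150, 450 and 600 mM NaCl beside an enzyme-free match for each. Within each pair, I will compare partner signal per unit of bait. If RNase lowers it only in high salt, I will score a shielded RNA bridge, provided the matching control still holds that partner.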